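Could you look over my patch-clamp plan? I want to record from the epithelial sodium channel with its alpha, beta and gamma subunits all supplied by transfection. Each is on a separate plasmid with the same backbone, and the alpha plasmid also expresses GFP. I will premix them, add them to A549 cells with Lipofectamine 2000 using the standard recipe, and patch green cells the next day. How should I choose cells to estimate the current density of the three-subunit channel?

Choose them by three colors, since green reports only the alpha plasmid. Under these conditions, only about half of expressing cells detectably express all three plasmids, with some of the others possibly making a reporter too faintly to see. You could therefore average complete channels with partial ones. Tripling the DNA and lipid will not raise that share, so use 2 µg of total DNA per million cells.

Keep GFP on alpha, and put eCFP on beta and mCherry on gamma. On the rig's camera, image each plasmid transfected alone to unmix the channels. Then prepare three coverslips, each missing one plasmid, and use each to set the threshold for the missing color. Expect each reporter in the mixture to be about half as bright as it is alone.

Before recording, count how many green cells pass both other thresholds. Green alone will do if that share meets the purity your estimate needs. Otherwise, prepare extra coverslips to allow for the rejected cells, and patch only those that pass all three thresholds.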